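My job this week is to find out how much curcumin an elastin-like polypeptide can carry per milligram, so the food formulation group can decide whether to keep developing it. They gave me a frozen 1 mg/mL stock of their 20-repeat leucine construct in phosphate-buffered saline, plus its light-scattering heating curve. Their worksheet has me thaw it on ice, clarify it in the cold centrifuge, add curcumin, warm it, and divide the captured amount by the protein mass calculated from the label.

Thawing and clarifying assumes cold dissolves everything, but short leucine chains can remain clumped well below their assembly temperature, particularly beyond about 0.4 mg/mL. I could spin away carrier and underestimate loading. I'll avoid warming the stock until the loading step, give it 30 minutes in an ice-filled sonic bath before centrifuging, and divide by the protein actually left in solution. Since other groups' findings vary, I'll assay an aliquot before and after spinning. If protein disappears, I'll add cold buffer and sonicate again.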